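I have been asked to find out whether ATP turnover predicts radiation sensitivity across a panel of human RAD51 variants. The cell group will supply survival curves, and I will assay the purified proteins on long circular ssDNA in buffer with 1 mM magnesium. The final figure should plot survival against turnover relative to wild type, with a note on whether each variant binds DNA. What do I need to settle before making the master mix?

A rushed figure could place a slow variant at the wild-type position, and I might then argue that its cells are sensitive despite normal hydrolysis. That is the risk if I pour in DNA to guarantee saturation. In these conditions, 2 μM wild-type RAD51 speeds up as ssDNA is added and then slows again. A variant can have little more than half the wild-type turnover at 3 nucleotides per protomer and still look much the same as wild type in excess DNA. I cannot tell beforehand whether any of mine behave that way.

My starting recipe is therefore 2 μM protein with ssDNA at 6 μM nucleotides. I will vary ATP, fit initial rates to v = Vmax[ATP]/(Km + [ATP]), and divide Vmax by the protein concentration to get turnover.

Before using more DNA for any variant, I will run it beside wild type, each at 2 μM with 1 mM ATP, at 0, 1.5, 3, 6 and 30 nucleotides per protomer. Every tube gets the same small amount of DNA storage buffer. The series must go further if rates are still climbing or I want a higher ratio. A drop in wild type or a shrinking gap sends me to the wild-type optimum. A plateau with a steady gap permits excess DNA for that variant over the range tested.

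The binding column needs its own experiment. If a slow variant peaks where wild type does and extra DNA fails to rescue it, weak binding is unlikely to explain its slowness. At this protein concentration, though, the peak may just reflect stoichiometry and miss moderately reduced affinity. I will run gel shifts and score how much protein it takes to form complexes. Distance moved can mislead, since a variant with added negative surface charge can coat DNA yet run near the free band.

Slow variants can also exchange strands well, so I will assay that separately. The turnover axis will come from ATP curves at 3 nucleotides per protomer.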